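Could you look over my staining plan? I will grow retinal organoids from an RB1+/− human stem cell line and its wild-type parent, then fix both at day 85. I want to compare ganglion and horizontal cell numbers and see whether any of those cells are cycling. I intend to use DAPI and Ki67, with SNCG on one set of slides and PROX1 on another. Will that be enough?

Yes, that panel suits your comparison. These stains mislead when organoids have lost both copies of RB1, because proliferating cone precursors then express SNCG and PROX1 and get counted as neurons. Your line keeps one working copy, and heterozygous organoids do not develop that excess of cycling SNCG+ and PROX1+ cells.

Sample both genotypes in the same way, count the cells positive for each lineage marker, and record how many also carry Ki67. Go ahead with your two slide sets, and compare the values organoid by organoid.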